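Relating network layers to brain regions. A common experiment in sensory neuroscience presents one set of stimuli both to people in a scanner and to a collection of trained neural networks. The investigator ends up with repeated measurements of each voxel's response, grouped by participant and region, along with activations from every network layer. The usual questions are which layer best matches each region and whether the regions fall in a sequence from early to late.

These data come from systems that share only some features. Regression reweights a layer's units and can ignore features the brain lacks. Representational similarity analysis (RSA) does no reweighting, so those features count against the layer. A best layer can therefore replicate almost perfectly across participants yet change substantially between metrics, and bootstrapping one metric overstates certainty. Neither is established as correct, so run both.

1. Fit cross-validated ridge models from each layer's time-averaged activations to each voxel. Score held-out predictions as r² divided by the product of the measured and predicted responses' reliabilities. For each participant, take the median best layer over each region's voxels.
2. For every stimulus pair, compute one minus the Pearson correlation between response patterns, in each layer and each participant's region. Select the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out stimuli. Estimate the ceiling by correlating each participant's dissimilarities with the others' average.
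3. Retain networks that outpredict a standard baseline. Convert best layers to (index − 1)/(number of layers − 1), and average over participants.
4. Make the crucial comparison. Correlate depths between metrics across all network-region pairs, then within each metric between independent halves of the participants. Low within-metric agreement signals noise. High within-metric agreement with much lower between-metric agreement signals metric dependence, which extra participants are unlikely to cure.
5. Under each metric, test regional depth differences with paired signed-rank tests across networks. Confirm that permuting weights within layers removes the ordering.
6. Plot primary against non-primary depth, one point per network, with the metrics side by side. Name a layer only where they agree, and otherwise label it by metric. Rest the main claim on what survives both, which may be only the ordering.

The evidence comes from a narrow range of auditory fMRI data, so use step 4 to measure your own disagreement. RSA needs multivoxel patterns and cannot check single voxels or components. Even agreement does not establish shared computation.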